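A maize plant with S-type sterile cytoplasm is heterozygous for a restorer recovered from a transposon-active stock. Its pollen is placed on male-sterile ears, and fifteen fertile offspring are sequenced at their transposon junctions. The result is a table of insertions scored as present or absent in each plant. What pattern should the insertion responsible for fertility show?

Each offspring came from a functioning pollen grain, which carried either the father's restorer or a new one. Because many loci can mutate to restore, and unrestored grains fail, an appreciable fraction e of offspring lack the original. Absences are therefore binomial, and all fifteen carry it with probability (1 − e)^15. The rate is poorly known, but at an illustrative 0.05 this gives only 46%, whereas allowing two absences gives 96%. So keep insertions found in thirteen or more, test the noncarriers for nonallelic restorers, and update e from what you find.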